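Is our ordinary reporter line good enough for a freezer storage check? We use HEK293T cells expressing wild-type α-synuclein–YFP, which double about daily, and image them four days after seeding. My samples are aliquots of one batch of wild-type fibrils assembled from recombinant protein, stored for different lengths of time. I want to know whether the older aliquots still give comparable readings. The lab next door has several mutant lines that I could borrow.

**Best answer:** Stay with your wild-type line.

The time to distrust a sequence-matched reporter is when the seeds come from brain. Some of those go undetected, possibly because they grow too slowly to persist in dividing cells. For example, extracts from E46K mice given E46K fibrils call for a reporter with both E46K and the faster-aggregating A53T.

Your fibrils came straight from recombinant protein and have never been through an animal. Wild-type fibrils of that kind readily seed a wild-type reporter, even with daily division. They are also the very material you want to measure, so you are not relying on them to predict how tissue would behave.

Sonicate the aliquots identically and apply a dilution series of each at equal protein concentrations. Put buffer-only wells and your usual reference aliquot on every plate. On day four, divide total aggregate fluorescence by the number of cells, and compare the curves below saturation. If an older aliquot consistently needs more protein to give the same signal, you can read that as lost seeding activity.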